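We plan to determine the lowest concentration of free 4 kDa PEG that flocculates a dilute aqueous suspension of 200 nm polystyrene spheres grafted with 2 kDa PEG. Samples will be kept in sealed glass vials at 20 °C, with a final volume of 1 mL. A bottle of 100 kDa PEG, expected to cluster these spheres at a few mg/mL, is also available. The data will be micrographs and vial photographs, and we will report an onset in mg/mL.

The dose range is the main design decision. PEG of 2–8 kDa appears to require perhaps 40–50 times the mass of 100 kDa PEG to flocculate such spheres at room temperature. Doubling or tripling the long-chain dose could leave every vial dispersed and give us no onset to report. Our first series will therefore cover 15 to 150 mg/mL. The low doses are included because the onset for each individual short chain length is not established.

Preparation will proceed as follows.

1. We will make 4 kDa PEG at 300 mg/mL and use it to prepare solutions of 30, 80, 160 and 300 mg/mL.
2. We will mix 0.5 mL of each with 0.5 mL of spheres at twice their working concentration, giving 15, 40, 80 and 150 mg/mL. A blank will receive water instead. Every vial will hold the same amount of spheres, since onset depends on it.
3. We will prepare positive controls with 100 kDa PEG at final concentrations of 1, 3 and 6 mg/mL.
4. We will hold all vials at 20 °C, because warming can redisperse flocs.

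Each vial will be scored for both microscopic clusters and sediment on days 0, 1, 3, 7 and 14. Sediment alone could miss the lowest effective dose, and the long-chain controls can take two weeks to equilibrate. Portions of flocculated samples will be diluted below onset to test reversibility.

If the blank stays dispersed and 15 mg/mL clusters, we will conclude that no large multiplier is needed and test lower doses. If only the 100 kDa vials flocculate, our first attempt will be to extend the series toward 300 mg/mL from a stronger stock. If clustering begins at an intermediate or top dose, we will add closer doses just beneath it and report onset as the interval between the highest dispersed and lowest clustered concentrations.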